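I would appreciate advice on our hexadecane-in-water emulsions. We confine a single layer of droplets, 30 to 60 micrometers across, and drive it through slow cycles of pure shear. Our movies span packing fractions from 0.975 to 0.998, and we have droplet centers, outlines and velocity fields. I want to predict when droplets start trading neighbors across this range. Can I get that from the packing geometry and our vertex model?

Geometry alone will probably put the exchanges too late. It assumes that contacts dwindle until their end junctions meet, whereas even non-adhesive ones can disappear abruptly from a flat length near one junction width. This is documented in only one emulsion system, so test it in two ways.

Give priority to the images. Across many exchanges, locate the start of fast shrinkage and record the flat length, junction width and junction center spacing ℓ. See whether changing the frame rate or shear rate shifts them. Measure each movie's packing fraction φ at the droplet equator.

Next, use yielding, provided droplets relax faster than you shear. Triangulate the centers and area-average the triangles' elongation tensors Q, each directed along the long axis with magnitude ln(aspect ratio)/2. Divide the time-averaged dQxx/dt, following the flow, by the time-averaged shear rate Vxx to get f. Fit f = 1 − 0.5 exp[(q−Q*)/λ], where q = sign(Vxx)Qxx, for the yield elongation Q* and width λ.

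In matching quasistatic simulations, tune ℓ = α√((1−φ)/ρ), where ρ counts droplets per area, until Q* agrees. Expect α around twice the classical 2.0. Below φ ≈ 0.995, such cutoffs make the model unreliable, so rely on imaging there.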